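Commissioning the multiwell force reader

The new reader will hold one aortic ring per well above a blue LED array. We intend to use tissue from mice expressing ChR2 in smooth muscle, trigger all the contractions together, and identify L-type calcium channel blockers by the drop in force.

1. Choose brightness by nifedipine sensitivity, because intense light contracts these rings despite L-type block and conceals hits. Compare matched rings with and without 1 µM nifedipine, confirming that it nearly eliminates KCl responses.
2. Give seven-minute, 470 nm exposures spanning 0.02–7 mW/mm² at the tissue, mostly below 0.2, to locate the highest intensity where nifedipine removes at least 95% of plateau force.
3. Screen beneath that ceiling, starting at 0.05 mW/mm² with nifedipine control wells, and accept weaker contractions. Brighter light can alkalinize aortic cells, so stay below 0.1 unless both block and intracellular pH hold.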